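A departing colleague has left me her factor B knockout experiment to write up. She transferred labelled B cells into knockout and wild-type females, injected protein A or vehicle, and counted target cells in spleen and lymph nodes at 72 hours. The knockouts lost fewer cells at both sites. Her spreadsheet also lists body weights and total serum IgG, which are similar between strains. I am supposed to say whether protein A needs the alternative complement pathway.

Those matching IgG totals tempt me, but they say nothing about subclasses. Protein A works through complexes with the recipient's antibodies, so a different mixture could explain everything she saw.

I need to repeat this with one batch of polyclonal human IgG in both strains, vehicle mice included, at 1 mg intraperitoneally 24 hours before transfer. I will compare each strain's depletion relative to its own supplemented vehicle group. Only a gap that survives would incline me to credit factor B. If it disappears, factor B is not essential when suitable IgG is available.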